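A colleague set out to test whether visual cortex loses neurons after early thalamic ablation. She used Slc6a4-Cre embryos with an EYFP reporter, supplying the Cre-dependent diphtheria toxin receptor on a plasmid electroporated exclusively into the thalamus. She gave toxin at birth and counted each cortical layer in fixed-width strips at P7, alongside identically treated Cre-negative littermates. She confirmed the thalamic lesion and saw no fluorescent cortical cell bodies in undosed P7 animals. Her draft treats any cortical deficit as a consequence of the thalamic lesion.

Reporter fluorescence can disappear even though Cre recombination is irreversible, so a blank cortex at P7 does not prove that Cre was never active there. This matters when the receptor is inherited as an allele present in every cell. A population faintly labeled at birth can then make enough receptor to die, while appearing negative in reporter animals a week later. Such a cross calls for a reporter map at the dosing age and daily staining for cell death.

Here, the receptor was supplied on a plasmid, and only the thalamus received it. Cortical neurons might well have expressed Cre, but they had no receptor construct for it to switch on. Their earlier fluorescence therefore has no bearing on their sensitivity to toxin, and an extra developmental series is unnecessary for this claim.

Her analysis should proceed as written. For each layer, she should report 100 × ablated count / control count, with the animal as the unit of replication. Her littermates control for surgery and toxin exposure, and a cortical deficit can reasonably be read as secondary to the thalamic lesion.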